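Dear student,

A few stray cells can perch on a perfectly sealed sheet of cultured epithelium. Deliver a reporter gene from above and they may be the ones that light up. A flattened image puts them in the sheet, exaggerating delivery, and it takes a side view to reveal them.

Something similar happens when people stain permeabilised cells to learn which make a secreted protein. The antibody also finds protein caught on the outside, so collectors pass for producers, although the staining is entirely specific. Both methods credit a thing with whatever rests on it. Now to your plan.

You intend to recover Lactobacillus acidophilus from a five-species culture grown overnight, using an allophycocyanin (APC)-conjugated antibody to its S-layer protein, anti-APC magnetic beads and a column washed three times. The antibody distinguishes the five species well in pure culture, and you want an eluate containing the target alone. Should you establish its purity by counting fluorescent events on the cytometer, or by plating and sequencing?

Both magnet and cytometer handle whole particles, and a particle may be several cells. Anything attached to a labelled member shares its fate and its identity. Your lactobacillus corresponds to the sheet, and bacteria clinging to it to the perched cells. As with the secreted protein, specificity is no protection. A mixed clump scores as one positive event, so cytometry will flatter your purity.

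Choose plating and sequencing, then. But you need clean cells as well as an honest count, and other species can stay stuck to this target through column washing, probably by surface proteins. After antibody and bead binding, wash the cells and remove the supernatant thoroughly, since serum inhibits trypsin. Resuspend in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, then load the column. This can release the neighbours while sparing fluorescence and capture. The evidence covers one strain and antibody, so leave half your first sample undigested and compare recovery and purity.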